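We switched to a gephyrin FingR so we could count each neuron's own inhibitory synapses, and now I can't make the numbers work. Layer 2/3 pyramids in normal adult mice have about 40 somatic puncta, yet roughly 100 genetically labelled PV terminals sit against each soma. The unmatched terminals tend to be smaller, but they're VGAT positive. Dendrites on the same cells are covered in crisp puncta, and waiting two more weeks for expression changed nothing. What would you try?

My best bet is that many of those terminals make real synapses with too little gephyrin to detect. On neocortical pyramids this is more common at the soma than on dendrites, especially under small boutons, so your FingR may be working properly. Evidence on how common it is remains mixed, so check in your own tissue. Longer expression wouldn't help, since the usual construct limits its own production.

I'd stain existing sections for gephyrin and the GABA-A receptor γ2 or α1 subunit, sequentially on adjacent sections if channels are short. Inspect about ten somata in 3D, starting from each unmatched terminal and looking at the membrane beneath it. Use a shifted receptor channel to estimate chance pairing.

If receptors are present without gephyrin, count synapses by terminal plus receptor and score gephyrin separately. If antibody gephyrin is there, the FingR is missing small clusters, perhaps because unbound probe makes somatic contrast worse. Try finer sampling, deconvolution and local background subtraction with a soma-specific threshold, or count antibody puncta within the labelled cell's outline. Don't tune until every terminal has a partner.

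If neither faces your cell, the terminals may be passing by or contacting neighbours. VGAT doesn't identify their target, so 100 is a normal apposition count but an upper estimate of PV synapses. A membrane label plus bassoon, with STED or roughly fourfold expansion, should show which way they face. Serial EM is the fallback.

Compare antibody counts on untransduced neighbours too. Fewer clusters on FingR cells would suggest the probe is disturbing synapses and needs a lower dose. Meanwhile, report the 40 as FingR-positive puncta, since that total should also include non-PV inputs. Give appositions and receptor-confirmed synapses alongside it, and avoid a fixed correction factor because the gephyrin-positive fraction varies between cells.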